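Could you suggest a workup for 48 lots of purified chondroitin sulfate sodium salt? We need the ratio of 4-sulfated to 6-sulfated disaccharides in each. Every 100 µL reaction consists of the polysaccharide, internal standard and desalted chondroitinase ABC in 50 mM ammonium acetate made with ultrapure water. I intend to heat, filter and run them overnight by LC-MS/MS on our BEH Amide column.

Your plan is suitable. The thing I look for with this column is calcium in the digest, whether from a buffer or from a specimen such as urine. Such digests reportedly degrade BEH Amide separation quickly, so they receive 2.5 mM EDTA after digestion, on the strength of one laboratory's observation. Your reactions contain a purified sodium salt and desalted enzyme in ammonium acetate. There is no meaningful calcium source, and EDTA has no established benefit here, so stop them with heat alone.

1. Before starting, rinse a well of a 30 kDa regenerated cellulose plate with water and acetonitrile, and scan the rinses for a polymer ladder with 44 Da spacing. Choose this material because polyethersulfone and polypropylene filter plates can give off PEG-like compounds.
2. Digest the lots to completion, carrying calibrators and blanks through the same handling with internal standard present.
3. Seal the reactions and hold them at 95 °C for 10 minutes.
4. Pellet any precipitate at roughly 3,400 × g for 5 minutes.
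5. Transfer the supernatants to the filter plate and repeat that spin.
6. Dilute each filtrate with its own volume of acetonitrile in a glass insert.
7. If the column is new, inject pooled digest until the separation is steady. Confirm with standards that the 4-sulfated and 6-sulfated isomers are resolved.
8. Run the lots with the pool interspersed, checking its retention, peak width and resolution as you would in any overnight sequence.

Quantify each isomer against its own calibration curve, then divide the 4-sulfated concentration by the 6-sulfated concentration. Provided the blanks are clean and the pool stays resolved, you can report those ratios as measured.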